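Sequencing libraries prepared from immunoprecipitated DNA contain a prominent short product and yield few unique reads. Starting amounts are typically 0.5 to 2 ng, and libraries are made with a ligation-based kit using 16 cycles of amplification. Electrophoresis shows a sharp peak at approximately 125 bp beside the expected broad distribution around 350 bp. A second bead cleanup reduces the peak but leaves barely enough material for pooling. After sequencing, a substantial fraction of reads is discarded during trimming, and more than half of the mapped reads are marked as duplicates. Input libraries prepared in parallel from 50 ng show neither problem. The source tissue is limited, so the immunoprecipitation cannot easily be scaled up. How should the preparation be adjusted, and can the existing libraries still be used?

The 125 bp peak is almost certainly adapter dimer, caused by excess adapter at low input. The duplicates reflect a related problem: too few inserts become amplifiable molecules. Cleanup removes dimer but cannot restore complexity, so the main changes belong before PCR.

1. Dilute the adapter. Follow the kit's lowest input recommendation, typically about 1:25 for a 15 µM stock. Test 1:10, 1:25 and 1:50 on 1 ng of input DNA to spare the IP material. Dilute freshly, and add adapter separately from the ligation mix.

2. Reduce losses. Use low-binding tubes, carry the entire IP eluate forward, and avoid two-sided size selection before PCR.

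3. Remove dimer after ligation. Use a 0.8 to 0.9× bead cleanup, or the kit's specified ratio, since ligation buffer contains PEG. Do not overdry the beads.

4. Set the cycle number by qPCR on a small aliquot. About 11 to 14 cycles is usually enough, although fewer cycles alone will not create more unique molecules.

5. Clean once at 0.9× after PCR. If dimer persists, pool according to the molarity of the 350 bp distribution and clean the pool, which is easier to recover. Aim for less than 1% dimer, because it clusters preferentially.

If the 1 ng test works but the IP libraries remain poor, the IP DNA may be overestimated or partly single-stranded, particularly after hot elution. Quantify it fluorometrically and consider a kit that accepts single-stranded DNA. Otherwise, the fallback is a dedicated low-input kit, ideally with unique molecular identifiers.

The existing libraries may support analysis of strong peaks. Trim and deduplicate, then assess unique fragment counts, enrichment at known sites and replicate agreement. Single-end data overstate duplication, so use paired-end reads where possible. Resequence a cleaned pool only if a complexity estimate, such as preseq, predicts a useful gain. Weak peaks and quantitative differences should be confirmed by qPCR or with new libraries.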